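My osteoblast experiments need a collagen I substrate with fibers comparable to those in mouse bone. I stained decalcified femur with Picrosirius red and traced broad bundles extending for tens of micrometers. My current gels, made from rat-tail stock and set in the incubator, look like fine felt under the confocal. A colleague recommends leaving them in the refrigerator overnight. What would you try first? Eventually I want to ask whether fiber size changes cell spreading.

I would stay at 37 °C and add 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Refrigeration does enlarge fibers, but this degree of crowding is more likely to produce the bundles you traced.

Make a PEG stock of about 400 mg/mL in PBS. Bring your collagen to pH 7.5 and 2.25 mg/mL, add one volume of stock per volume of collagen, and allow an hour for gelation. Wash in PBS twice before plating osteoblasts. The resulting 200 mg/mL only approximates full occupancy, and support comes from a single laboratory, so test neighboring concentrations and measure gels and femur with the same ridge-detection routine.

Molecular weight matters greatly. At unchanged occupancy, fibers become shorter and narrower through 35–300 kDa and on to 1000 kDa, an effect that viscosity may explain. Your present uncrowded gels sit at the finest extreme.

For the spreading assay, include osmotically matched 400 Da PEG as a fine-fibered control. Check each gel's modulus as well, since a roughly fivefold stiffening could change spreading independently of fiber size.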